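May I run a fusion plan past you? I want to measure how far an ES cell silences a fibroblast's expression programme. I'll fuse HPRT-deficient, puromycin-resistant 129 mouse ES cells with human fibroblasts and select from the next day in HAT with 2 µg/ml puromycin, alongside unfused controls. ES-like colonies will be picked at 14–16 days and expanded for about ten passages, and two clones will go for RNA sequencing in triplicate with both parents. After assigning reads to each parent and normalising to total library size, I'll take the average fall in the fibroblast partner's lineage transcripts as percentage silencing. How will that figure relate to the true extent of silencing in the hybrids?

I start by asking what differs between the hybrid and the fibroblast besides regulation. The calculation assumes that the human genes are still there to be silenced. Yet proliferating mouse–human hybrids characteristically shed human chromosomes, and two weeks of selection plus ten passages gives them ample time. HAT requires only human HPRT, on the X chromosome or a fragment of it, while puromycin selects for the mouse partner. Picking ES-like colonies may further favour cells that have lost the most. The unfused controls cannot reveal this.

How much loss would matter? If half the relevant gene copies vanished, I would see roughly 50% silencing with no repression at all. Here I would expect most human chromosomes to be missing, possibly leaving only a few. Species assignment cannot distinguish an absent gene from a silent one, and sequencing in triplicate just measures the same loss three times.

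Then I wonder whether library size cancels. The fibroblast library is entirely human, whereas human transcripts in the hybrid share the denominator with mouse transcripts. Even with an intact genome and equal RNA contributions, an unchanged gene would appear to fall by half, and true silencing of 60% would read as 80%. Both errors point the same way.

I therefore expect the figure to overestimate silencing, probably approaching 100% largely through chromosome loss and dilution. I would sequence DNA from each clone at the passage used for RNA, score only retained genes, correct for copy number, and normalise to stable human housekeeping transcripts on retained chromosomes. If too little remains, no correction will recover the answer. For the whole programme, I would instead use sorted heterokaryons within the first few days, normalised within human reads, or hybrids between distinguishable mouse strains with verified chromosome content.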